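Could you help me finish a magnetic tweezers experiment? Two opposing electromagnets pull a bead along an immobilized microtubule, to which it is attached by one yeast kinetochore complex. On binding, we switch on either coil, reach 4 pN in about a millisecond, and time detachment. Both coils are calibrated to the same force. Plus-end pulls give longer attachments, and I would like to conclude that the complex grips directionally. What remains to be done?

Your millisecond rise time means the bond is loaded at roughly 4,000 pN/s. Loading that abrupt can produce an asymmetry that is absent under gentle pulling, even when the final forces match. The evidence comes from one dynein fragment in an optical trap, and the spike is only the suspected cause, but your coils deliver a similar jolt. Check it on the same preparation.

1. Program the current so that calibrated force climbs at 5–6 pN/s in either direction. Accept only attachments formed at zero force.
2. Record each rupture force, and fit a line to the preceding 200 ms to get the actual loading rate r(F).
3. Calculate each direction's detachment rate as k(F) = r(F)p(F)/S(F), where p is the rupture-force density and S is the fraction still attached at F.
4. Bootstrap intervals and compare k at 4 pN with your switched-coil rates, direction by direction.

Agreement supports your conclusion. If the rates disagree, describe the asymmetry as protocol dependent and vary the current's rise time to investigate. More events at the present setting cannot settle it.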